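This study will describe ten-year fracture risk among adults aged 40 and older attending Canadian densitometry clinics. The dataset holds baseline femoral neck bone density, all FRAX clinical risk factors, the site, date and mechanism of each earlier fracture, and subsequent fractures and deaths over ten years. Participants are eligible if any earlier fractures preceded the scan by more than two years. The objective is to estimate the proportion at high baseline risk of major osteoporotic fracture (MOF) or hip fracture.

Because its binary fracture input omits site and number, Canadian FRAX underpredicts after old clinical vertebral or multiple fractures, even with bone density. The primary analysis will therefore use adjusted probabilities.

We will count distinct, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. FRAX will be run with femoral neck density, with prior fracture coded yes for any qualifying event. Each participant will receive one pair of multipliers.

| Qualifying history | MOF | Hip |
|---|---|---|
| At least two fractures, vertebral or not | 1.3 | 1.7 |
| A single clinical vertebral fracture | 1.3 | 1.0 |
| All others, including a single hip fracture | 1.0 | 1.0 |

High risk will mean an adjusted probability of at least 20% for MOF or 3% for hip. A sensitivity analysis will use unadjusted values.

The multipliers are only internally validated, chiefly in women, and the hip value is uncertain. We will check each history group by dividing observed ten-year cumulative incidence, with death as a competing risk, by mean predicted probability before and after adjustment.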